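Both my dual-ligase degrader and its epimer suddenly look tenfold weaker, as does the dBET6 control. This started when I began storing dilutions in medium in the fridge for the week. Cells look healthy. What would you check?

I'd suspect the stored dilutions first. Thalidomide-type cereblon ligands, including the one in dBET6, hydrolyze in medium, and refrigeration only slows that down. Medium also turns more alkaline as it loses CO2, which speeds the reaction. These large, greasy compounds can additionally stick to plastic or precipitate in the cold.

The quickest check is to run fresh dilutions from frozen DMSO stocks beside the week-old ones on the same plate. Even dBET6 alone, with BRD4 read at about four hours, should tell you. If fresh material restores potency, you have your fix. Should you want the exact cause, LC-MS will show products 18 mass units heavier for hydrolysis, while parent recovered by an acetonitrile rinse of the emptied tube indicates adsorption or precipitation.

If fresh dilutions are also weak, try an untouched aliquot or newly dissolved powder, since wet DMSO and repeated thawing can spoil stocks. After that, blot for cereblon and thaw an earlier passage, because cells can lose cereblon and still look healthy. Check for a new serum lot too.

To keep the convenience, prepare the whole series in dry DMSO at 1,000 times the final concentration and freeze single-use aliquots at minus 20 or minus 80 °C. Dilute into warm medium just before dosing, and repeat any potency measurements made with the stored dilutions.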